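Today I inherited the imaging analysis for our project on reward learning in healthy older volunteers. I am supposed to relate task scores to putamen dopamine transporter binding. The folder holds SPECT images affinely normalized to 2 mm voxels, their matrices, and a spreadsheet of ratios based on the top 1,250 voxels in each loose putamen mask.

Before correlating anything, I need to consider head size. Striatal volume goes roughly as intracranial volume^0.4, so normalization leaves my smaller-headed volunteers with outsized striata. Their top 1,250 voxels will be mostly core, giving high ratios that I might mistake for individual biology.

I'll extract each determinant, DET, going from native to template millimeters, and rebuild the spreadsheet using the top round(1250 × DET^0.6) voxels per side. The exponent is approximate, so I'll check how much correlation with DET survives before bringing in the task scores.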